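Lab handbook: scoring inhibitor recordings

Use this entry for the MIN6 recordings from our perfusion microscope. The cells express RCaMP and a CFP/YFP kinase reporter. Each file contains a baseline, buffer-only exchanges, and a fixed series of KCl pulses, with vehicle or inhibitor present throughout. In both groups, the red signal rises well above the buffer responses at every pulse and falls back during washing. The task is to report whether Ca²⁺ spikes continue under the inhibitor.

A Ca²⁺ indicator shows only those rises that appreciably change its occupancy, roughly Cⁿ/(Kdⁿ + Cⁿ) at concentration C with Hill coefficient n. Early RCaMPs have a Kd near 1 μM, so a drug that weakens Ca²⁺ entry can flatten the trace while small spikes continue. A flat trace would call for a high-affinity indicator, such as YC-Nano50, in sister cells without the kinase reporter. Here, RCaMP clearly resolves every pulse in both groups. No second indicator is needed, so score the existing files as usual.

1. Outline each cell and subtract a nearby cell-free background from every frame. Background light would otherwise reduce the apparent fractional change.
2. Divide red intensity by its mean before stimulation to obtain F/F₀. This reduces differences caused by expression level.
3. Mark all solution changes and use the same scoring windows for both groups. The imposed schedule tells you when an evoked spike should appear.
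4. Set the threshold above the excursions produced by buffer alone. Exchanging fluid can shift the focus or move cells, and these artifacts should not count.
5. Count a spike when the signal crosses that threshold with a pulse and recovers during washing. Requiring both timing and recovery excludes drift and sustained Ca²⁺ overload.
6. Summarize the fraction of pulses answered per cell, then per dish. Cells sharing a bath are not independent replicates.
7. Align the kinase reporter's normalized ratio with the red trace. Both come from the same cell, so their timing can be compared directly.

Report that KCl-evoked spikes persist under the inhibitor, as measured with RCaMP in the reporter-expressing cells. Persistence does not mean that the spikes are unchanged, so show peak F/F₀ separately and label it as uncalibrated fluorescence. Name the compound and dose, since one inhibitor cannot establish that any difference comes from its intended target.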